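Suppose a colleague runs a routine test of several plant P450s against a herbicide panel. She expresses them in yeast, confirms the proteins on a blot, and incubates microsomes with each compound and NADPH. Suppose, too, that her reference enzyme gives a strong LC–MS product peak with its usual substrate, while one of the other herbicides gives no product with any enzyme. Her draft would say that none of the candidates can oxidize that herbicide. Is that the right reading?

The draft would claim more than the data support. Her reference shows that the assay works for its own substrate, and the blot shows that protein is present. Neither shows that microsomes can reveal oxidation of the herbicide in question.

Either common format can miss an active enzyme. Certain wheat CYP81s in yeast give small amounts of pinoxaden or clodinafop product in cultures and none detectable in microsomes, perhaps because cultures allow longer exposure. Some maize enzymes show the opposite with nicosulfuron. She cannot predict her compound's behavior even from a related herbicide, so she should test it.

She should first look for an enzyme known to oxidize that same herbicide and run it beside empty-vector and no-NADPH controls. Suitable conditions are 250 µg of microsomal protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl at pH 7.5, with NADPH added to 1 mm-scale excess avoided by fixing it at 1 mM. The reaction runs at 28 °C for 20 minutes, or as long as 120, and is quenched with one volume of acetonitrile:hydrochloric acid (99:1) before 5 µL goes onto the LC–MS. Clear product from the known enzyme, with clean negative controls, would let her report the candidates as below the detection limit.

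If no such enzyme is available, or it gives nothing, she should turn to living cells. Each candidate gets 25 µM herbicide in 1 mL of induced culture for 24 hours at 30 °C, and its supernatant is compared with an empty-vector culture treated the same way. Even a small product peak absent from that control indicates turnover, though it gives no specific activity.

If the cultures are blank as well, she should check that the herbicide is stable and look for product in cell extracts. Only after that should she report a negative, worded as no activity detected under the conditions tested.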